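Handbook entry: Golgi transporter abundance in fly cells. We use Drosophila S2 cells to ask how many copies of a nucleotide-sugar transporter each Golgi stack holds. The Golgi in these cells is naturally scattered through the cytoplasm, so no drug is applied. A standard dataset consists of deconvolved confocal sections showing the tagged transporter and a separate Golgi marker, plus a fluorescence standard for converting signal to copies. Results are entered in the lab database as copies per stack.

Insect Golgi stacks can occur in pairs, which confocal imaging may show as one spot. Nocodazole-treated endothelial cells pose the same problem: roughly half their spots appear double, raising per-spot averages about 1.5-fold. Pairing is not reported consistently across laboratories, so establish its extent in our cultures.

1. Examine a subset by electron or super-resolution microscopy to confirm pairs and measure single-stack length, l. The endothelial value of about 0.6 μm may not transfer to flies.
2. Outline spots using the separate marker, so transporter levels cannot bias selection. Keep adjoining partners in one outline.
3. Measure each length L and calculate n = max(1, round(L/l)), so that a pair contributes two stacks. Review anything above two, which may be a chance cluster.
4. Subtract background, convert to copies, and enter Σ copies / Σ n per cell. Dividing by spot number would credit two stacks' contents to one.
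5. Confirm that doubles are about twice as bright as singles. If not, list them separately, since classification or composition may be responsible.
6. Log the fraction of doubles and the sensitivity to l and threshold, so others can judge the estimate.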